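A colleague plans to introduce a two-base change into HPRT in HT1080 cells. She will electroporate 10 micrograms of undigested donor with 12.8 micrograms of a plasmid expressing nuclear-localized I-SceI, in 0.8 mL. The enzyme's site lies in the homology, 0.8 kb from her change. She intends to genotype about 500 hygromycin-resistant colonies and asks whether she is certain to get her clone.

No. Her DNA mixture is right, but her screen is too small.

At this locus in electroporated HT1080 cells, letting the cell cut the donor produces about three times as many resistant colonies as digesting it first, and a larger proportion are targeted. She has no reason to add a linearized sample, which might yield no targeted clones at all. Her spacing also lies within the sensible range of 0.5 to 1.2 kb, although no distance has been shown to be best.

Even so, targeting occurs in something like one resistant colony per thousand. Five hundred colonies would contain half a targeted clone on average, so finding none would be unsurprising. Some targeted clones will also lack her change, since only a fifth to a third keep an edit around half a kilobase from the cut, and about two thirds keep one at 1.2 kb.

She should keep the recipe, scale up to roughly ten thousand colonies and screen them in pools. She should then bank individual clones with both junctions, no unmodified locus and the change confirmed by sequencing.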